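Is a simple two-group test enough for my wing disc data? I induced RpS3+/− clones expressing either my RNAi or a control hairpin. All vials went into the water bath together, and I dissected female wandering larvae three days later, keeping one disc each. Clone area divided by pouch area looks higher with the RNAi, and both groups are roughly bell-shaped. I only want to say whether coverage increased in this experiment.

Yes, go ahead. Minute coverage comparisons go wrong when the groups contain different proportions of males, whose clones occupy much less of the pouch. You dissected females for both genotypes, so that cannot explain your difference, and they shared a heat shock too. Run Welch's t-test on the per-disc fractions, plot every point, and report the mean difference with its confidence interval. If the test supports it, state that the RNAi increased Minute coverage in females. A claim about competitive death would require border apoptosis counts, but your present question does not.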